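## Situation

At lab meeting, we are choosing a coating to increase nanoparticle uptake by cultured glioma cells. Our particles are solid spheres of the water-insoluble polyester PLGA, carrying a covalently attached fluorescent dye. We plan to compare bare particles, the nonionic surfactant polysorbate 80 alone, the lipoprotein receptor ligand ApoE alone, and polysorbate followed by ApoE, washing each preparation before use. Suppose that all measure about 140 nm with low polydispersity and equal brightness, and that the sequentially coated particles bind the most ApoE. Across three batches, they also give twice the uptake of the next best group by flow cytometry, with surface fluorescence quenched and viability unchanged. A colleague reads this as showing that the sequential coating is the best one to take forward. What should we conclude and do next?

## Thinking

A doubling across three batches looks useful, provided that fluorescence really means particles inside cells. My first thought is that surfactant could draw dye out of the polymer and let it stain membranes. But this dye is covalently attached and the preparations are washed, so that explanation has little force. Equal brightness removes a simple labeling difference, and quenching deals with particles merely stuck to the cell surface.

Could the coating change what reaches the cells? Aggregates settle faster and can inflate uptake, yet all four preparations are about 140 nm with low polydispersity and share the same core. A surfactant might dissolve or remodel a lipid vesicle, but these are solid PLGA spheres, which I would not expect polysorbate to take apart. Residual detergent might make membranes leaky, although washing and unchanged viability argue against it, and the polysorbate-only group should show that effect too.

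I also wonder whether polysorbate could block ApoE adsorption, or whether washing could strip the coating away. The binding measurement answers that, because the sequential particles carry the most ApoE. It also fits what I know of polysorbate 80 surfaces, which tend to recruit apolipoproteins. Any ApoE picked up from serum by the other particles would probably narrow the gap, and the sequential preparation still wins.

What I cannot tell is whether the advantage comes from more ApoE, better presentation of it, or entry through a particular lipoprotein receptor. Would any of those answers change our choice? We are selecting a coating for uptake by cultured glioma cells, and the same one would come first under each mechanism. Both single components and the bare particle have already been compared with it, so the alternatives relevant to this decision are covered. Nobody is yet claiming delivery to a tumor in an animal.

None of my objections survives in a form that threatens the ranking, and I am quite confident that my colleague is right. We should take polysorbate 80 followed by ApoE forward as planned.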